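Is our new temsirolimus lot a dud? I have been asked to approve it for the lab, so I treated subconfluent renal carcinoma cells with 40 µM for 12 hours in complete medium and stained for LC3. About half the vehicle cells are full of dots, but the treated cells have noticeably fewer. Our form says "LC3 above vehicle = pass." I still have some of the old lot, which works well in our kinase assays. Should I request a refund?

Hold off, because active drug can do this. The LC3-II level is roughly its formation rate divided by its clearance rate constant. Your dotty vehicle cells suggest high basal autophagy, and in such cells an mTOR inhibitor can accelerate clearance more than formation, lowering the signal within hours.

Let the old lot tell you which direction to expect. Run it at least three times at your dose, time and density, and derive limits from its treated-to-vehicle ratios. Then test both lots and vehicle, each with and without 40 µM chloroquine. Score at least 200 methanol-fixed cells per condition for the percentage with more than 20 puncta, blot LC3-II against actin, and check viability.

If the old lot lowers LC3, pass the new one when both measures fall below vehicle and within those limits, chloroquine prevents the fall, and phospho-S6 relative to total S6 is lost without chloroquine. Repeat the run if the old lot fails or chloroquine alone causes no accumulation. Evidence for this pattern is narrow, so trust your own reference before rewriting the form.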